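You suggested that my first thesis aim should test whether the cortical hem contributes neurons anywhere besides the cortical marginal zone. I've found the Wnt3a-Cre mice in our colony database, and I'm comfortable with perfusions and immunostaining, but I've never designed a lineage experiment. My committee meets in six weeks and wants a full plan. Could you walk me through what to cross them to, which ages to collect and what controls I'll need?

Cross heterozygous Wnt3a-Cre males to homozygous Ai14 females, whose bright tdTomato reveals even sparse neurons. Start timed matings now, counting noon on the plug day as E0.5, and you could have embryonic pilot data for your committee.

Collect three or four Cre-positive animals per age, from at least two litters:

- Use E11.5 to E12.5 to confirm labeling in the hem.
- Use E14.5 and E18.5 to follow migration routes.
- Use P7 and P30 to see what persists as Cajal-Retzius cells die.

Survey every sixth section through the whole forebrain. Stain for reelin and p73 to identify Cajal-Retzius cells, and use HuC/D in embryos or NeuN later to identify other neurons. Expect labeled choroid plexus too.

You'll need three controls:

- Cre-negative littermates will reveal reporter leak.
- In situ hybridization for Cre and Wnt3a at each age will show whether candidate cells switch Cre on locally.
- Checking for body-wide fluorescence will catch germline recombination.

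Your committee's main objection will be that Wnt3a is also expressed in the dorsal diencephalon and more caudal dorsal midline, so a red neuron need not come from the hem. Propose confirming any new population by focal electroporation of the hem at E11.5 to E12.5. If nothing new appears, strong Cajal-Retzius labeling is the positive control that makes that result meaningful.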